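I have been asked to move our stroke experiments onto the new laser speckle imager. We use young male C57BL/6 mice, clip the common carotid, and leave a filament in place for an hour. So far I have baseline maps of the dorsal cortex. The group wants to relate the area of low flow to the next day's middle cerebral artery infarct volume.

My camera cannot see the hippocampus or thalamus, and that clip could infarct both. Many of these mice feed their posterior cerebral artery from the carotid alone, so closure can roughly double the lesion. I will leave the common carotid open throughout, temporarily tie the pterygopalatine artery to curb collateral flow, and use a 1.5 mm coating so the posterior artery's origin stays clear. I need all three together. Experience elsewhere is mixed, so I will examine posterior slices from pilot animals before trusting any correlation.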